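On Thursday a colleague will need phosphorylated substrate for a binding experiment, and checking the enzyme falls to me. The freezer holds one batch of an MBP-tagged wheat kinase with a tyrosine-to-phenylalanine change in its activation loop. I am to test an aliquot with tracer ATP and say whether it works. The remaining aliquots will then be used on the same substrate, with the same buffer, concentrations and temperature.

An activation-loop mutant on MBP makes me pause, because Arabidopsis SnRK2.6 Y182F is active in that form and nearly dead as a GST fusion, although wild type works either way. Were I deciding whether this wheat kinase needs its tyrosine, I would compare both fusions against wild type and want rescue in a plant.

But I am only asking whether these tubes will do Thursday's job. The protein I test is the protein we will use, under the conditions in which we will use it. Nothing a GST version did could alter the phosphate that this batch puts on the substrate. An ordinary batch check answers the question directly.

First, I'll thaw an aliquot exactly as my colleague will, so that the handling matches.

Second, I'll set up a small reaction at the intended enzyme, substrate and total ATP concentrations, with the tracer added. One control will omit enzyme to give me background. Another will omit substrate, so that I don't mistake a labelled kinase fragment for product.

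Third, I'll take samples at the start, at a couple of intermediate times and at the planned finishing time, stopping each in sample buffer. They will all go on one gel, with an exposure that doesn't saturate.

Fourth, I'll quantify the substrate band and subtract the no-enzyme signal. Autophosphorylation alone won't count, since my colleague needs modified substrate. Using the specific activity of the ATP, I'll convert the counts to moles of phosphate per mole of substrate and compare that with what the binding experiment requires.

Last, I'll log the batch, mutation, tag and conditions beside the result, describing it as the activity of this preparation.

Provided the substrate reaches the required labelling in the planned time, I'll release the batch for Thursday without making any other construct.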